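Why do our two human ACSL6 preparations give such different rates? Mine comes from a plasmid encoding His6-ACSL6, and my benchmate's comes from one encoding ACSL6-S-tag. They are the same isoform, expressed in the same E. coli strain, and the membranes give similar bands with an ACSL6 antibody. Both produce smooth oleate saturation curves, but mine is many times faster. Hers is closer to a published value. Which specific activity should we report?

Gaps like this can arise when residues are added to the end of the enzyme that moves during catalysis. ACSL6 closes its small C-terminal domain onto the main domain, and a tag there probably hinders closure. Activity per enzyme can drop around tenfold relative to an N-terminally tagged form while the curves stay smooth. Your benchmate's construct is therefore the first suspect. Look up the published construct too, since it may share the handicap.

Confirm that your plasmid encodes the full-length protein and stops right after the last native residue. Then make an untagged version, and express all three separately alongside empty vector. Repeat the oleate curves in identical buffer, consuming under 20% of the substrate. Subtract the empty-vector rate, divide by the combined monomer and dimer amount from your ACSL6 blot, and fit each curve.

Report your construct's parameters if they match the untagged enzyme, and the untagged parameters if they do not. That check matters because findings vary among labs, and being faster does not prove that your version behaves natively.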